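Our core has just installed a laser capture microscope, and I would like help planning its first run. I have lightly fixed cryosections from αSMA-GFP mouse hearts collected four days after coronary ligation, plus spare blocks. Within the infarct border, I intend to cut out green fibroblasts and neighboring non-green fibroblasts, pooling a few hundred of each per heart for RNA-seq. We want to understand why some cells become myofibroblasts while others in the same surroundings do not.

Choose cells by αSMA staining unless you can show that the non-green ones lack the protein. A laser guided by GFP makes the same mistake as a flow sorter. At day 4, most green fibroblasts are genuine, but something like four out of five αSMA-positive cells may show no GFP, probably because the reporter lags. You could end up comparing myofibroblasts largely with other myofibroblasts. The evidence is limited to one line, so start with your spare blocks.

Co-stain day 4 sections for GFP and αSMA, with markers to exclude immune, endothelial and mural cells. Set thresholds on identically handled injured nontransgenic heart, uninjured heart and controls omitting one label at a time.

Next, score fibroblasts in the border region you will cut. Let p be the fraction with αSMA, s the fraction of αSMA-positive cells with GFP, and v the fraction of GFP-positive cells with αSMA. The share of your non-green pool that would be mislabeled is c = p(1 − s)/(1 − ps/v). It rises with p, so an area crowded with myofibroblasts is especially vulnerable.

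Then choose the design. Cutting by GFP is reasonable if s and v are above 90% and c is under 10%, though these cutoffs are only guides. Otherwise, use a rapid αSMA stain with RNase inhibitors, and capture antibody-positive fibroblasts and neighbors negative for both antibody and GFP. Try this on spare sections to confirm that usable RNA survives, and choose extraction and library kits suited to fixed material.

If staining ruins the RNA, you could collect day 10 hearts and validate them the same way. Agreement should be high by then, although the biology will have moved on. If you must use GFP at day 4, label the comparison as reporter-positive cells versus mixed neighbors.

Finally, before sequencing, review the αSMA staining of the selected cells and measure Acta2 RNA in each pool, paying most attention to the negative one.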